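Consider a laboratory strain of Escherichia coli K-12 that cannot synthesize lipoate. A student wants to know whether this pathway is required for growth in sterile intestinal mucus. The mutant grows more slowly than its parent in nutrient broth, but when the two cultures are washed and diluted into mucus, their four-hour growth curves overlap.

Short growth curves partly reflect cofactor inherited from the preculture. Lipoate remains attached to enzymes after washing, and a supply insufficient in broth might suffice temporarily in mucus. Before inferring dispensability or supply from mucus, culture both strains in defined medium with ample lipoate and with a yield-limiting dose that maintains viability. Follow each in mucus for more generations, with and without lipoate. Carryover is the likely explanation if only the limited mutant falters and lipoate restores growth. These controls are necessary because support for the effect comes from just one other system.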